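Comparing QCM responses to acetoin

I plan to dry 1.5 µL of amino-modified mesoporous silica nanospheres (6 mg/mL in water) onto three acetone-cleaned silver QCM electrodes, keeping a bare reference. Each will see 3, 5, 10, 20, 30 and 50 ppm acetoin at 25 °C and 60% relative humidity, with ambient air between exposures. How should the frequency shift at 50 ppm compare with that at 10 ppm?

We are putting 9 µg of silica on each crystal, and the frequency will fall in proportion to the extra mass it adsorbs. Five times the vapour concentration gives five times the shift only while binding sites remain mostly empty. Acetoin should occupy the strongest amine and silanol sites first, so we expect some curvature. As a rough illustration, half-saturation at 50 ppm gives a ratio of three, while half-saturation at 200 ppm gives about four. Nearly equal responses would require saturation by 10 ppm, which is unlikely with so many weaker sites available.

Could retained acetoin or ageing spoil the comparison? Binding should be mainly reversible hydrogen bonding, and the silica should change little over one series. Sensitivity would have to fall severalfold to erase the difference. Because ambient air may have a different humidity, we should judge recovery and take each baseline at 60% relative humidity, keeping water uptake out of the response.

We therefore expect a clearly larger frequency decrease at 50 ppm than at 10 ppm, severalfold but probably short of fivefold, with little response from the bare reference. The six concentrations will establish the actual curvature.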